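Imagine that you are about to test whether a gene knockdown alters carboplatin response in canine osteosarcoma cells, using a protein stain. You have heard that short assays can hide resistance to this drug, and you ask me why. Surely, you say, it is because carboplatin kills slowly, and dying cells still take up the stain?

That could be the reason, but it hasn't been established. Unequal growth between lines might also widen the gap over time. What we do know is that OVCAR-3 cells with miR-200c or miR-141 inhibited show no apparent carboplatin resistance at 72 hours and more than tenfold resistance at 120. Their paitclaxel resistance shows early, so another drug is no guide to timing.

Whether your dog cells behave this way is unknown, and plates are cheap. Run 120 hours beside 72, and compare knockdown with control at each before calling the response unchanged.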